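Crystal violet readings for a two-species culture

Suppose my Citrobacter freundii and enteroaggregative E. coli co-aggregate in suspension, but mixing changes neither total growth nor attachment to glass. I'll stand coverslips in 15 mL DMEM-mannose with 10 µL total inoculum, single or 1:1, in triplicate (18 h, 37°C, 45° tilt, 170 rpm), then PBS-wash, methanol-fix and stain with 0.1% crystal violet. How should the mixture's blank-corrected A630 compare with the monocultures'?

Your tubes share the same total inoculum, medium, surface and handling, so the main extra feature of the mixture is its clumps. These could sink onto the tilted coverslip and add stain, an error that neither the blank nor the monocultures would cancel. To matter, though, they would have to deposit during shaking at 170 rpm and then survive the PBS wash. Shaking opposes settling, and you wash before methanol can fix loose material in place, so the contribution should be small. Clumps that held firmly would represent increased attachment, which you have supposed does not occur.

The two species may also retain different amounts of crystal violet per cell, because their size and matrix differ. That difference is already captured in the monoculture readings. If one species outgrew the other, it would pull the mixture towards its own value, but would give no reason to exceed both. Reading at 630 nm, away from the dye's peak, reduces sensitivity similarly for all three.

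Expect the mixture's blank-corrected A630 to be near the average of the two monocultures, assuming the proportions stay near 1:1, and about equal to both if they stain similarly. It should not be their sum, since each species starts at half its monoculture inoculum and total growth is unchanged. Co-aggregation in suspension alone should not raise the reading.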